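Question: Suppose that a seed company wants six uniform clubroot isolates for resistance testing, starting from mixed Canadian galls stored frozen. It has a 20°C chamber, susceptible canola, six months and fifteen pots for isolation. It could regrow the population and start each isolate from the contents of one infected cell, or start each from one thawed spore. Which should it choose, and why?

Model answer: The options seem to trade purity against numbers, but the larger inoculum comes entirely from one closed compartment. The variety in such a group depends on how many lineages filled the compartment, which may be very few however crowded it becomes.

Here a root cell holds thousands of spores, probably mostly of one genotype. Treating them as a miniature of the whole gall would exaggerate their diversity and push the company towards single spores. Those typically succeed less than 15% of the time, so fifteen pots would be unlikely to supply six isolates.

It should take the first route. Isolates raised from one intact, washed cell are usually nearly pure, and most pots become infected. That is known for fresh, chamber-grown canola galls and is untested for frozen ones, which is why regrowth matters.

Harvest the new galls at about five weeks, when spores are mature but decay has not begun, and save tissue for parental DNA. Digest the rest, reject cells that leak or show internal boundaries, and rinse each chosen cell until no free spores are visible. Release its spores onto three six-day-old seedlings. Screen every resulting isolate with SNP markers that are mixed in the parent, then confirm at 40× or more. Those with about 1% mixed calls or less can go into resistance tests.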